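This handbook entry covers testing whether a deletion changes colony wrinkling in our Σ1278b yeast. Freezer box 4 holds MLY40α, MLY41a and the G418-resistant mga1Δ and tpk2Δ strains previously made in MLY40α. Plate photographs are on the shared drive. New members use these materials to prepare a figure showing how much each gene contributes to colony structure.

The two parents differ at RIM15: MLY40α has the nonsense change 1216G>T, while MLY41a is intact. Nearly invisible alone, this allele greatly magnifies both deletions' weak effects, so a parental control overstates them.

1. Sequence RIM15 in your starting stock, because inspection cannot establish its genotype.
2. Remake the knockouts in verified MLY41a. This is the essential step, since those in box 4 are double mutants.
3. Cross each new knockout to a nourseothricin-marked MATα rim15Δ of this lineage and dissect tetrads. The two markers identify all four genotypes.
4. Compare haploids of one mating type, because MATα independently lowers complexity a little and diploids are largely smooth.
5. Grow several segregants per genotype together on yeast extract and peptone agar with 0.5% glucose. Score them blind on day six to limit bias.
6. Call synergy when the double mutant loses more structure than both singles added together. Scores are ordinal, so confirm by restoring RIM15, which should recover the milder phenotype.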